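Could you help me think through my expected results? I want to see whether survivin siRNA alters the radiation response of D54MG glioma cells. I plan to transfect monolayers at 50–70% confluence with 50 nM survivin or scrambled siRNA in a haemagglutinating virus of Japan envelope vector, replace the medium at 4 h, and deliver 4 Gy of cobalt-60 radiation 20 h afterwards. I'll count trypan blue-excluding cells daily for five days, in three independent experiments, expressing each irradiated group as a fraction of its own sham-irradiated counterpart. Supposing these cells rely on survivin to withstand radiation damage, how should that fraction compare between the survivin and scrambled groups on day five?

Let's start with what we're dividing. Each irradiated count is compared with its own sham, so the baseline effects of the vector and survivin loss largely cancel, leaving the added cost of 4 Gy.

Could our knockdown arrive too late or fade too soon? We irradiate 24 hours after transfection, and survivin protein turns over within hours, so it should already be depleted. Silencing usually lasts several days, covering repair and the first damaged mitoses. To erase the effect, survivin would have to return before those events. Recovery around days four or five might narrow the gap, but it won't restore cells already lost.

We should also consider crowding, since we start at 50–70% confluence. The scrambled shams will probably plateau first, letting their irradiated counterparts catch up and raising that fraction. This would tend to widen the expected gap rather than reverse it. Our daily counts will reveal any plateau, and replating all groups sparsely would give a cleaner effect size.

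So, if these cells rely on survivin to withstand radiation, we expect a lower irradiated-to-sham fraction with survivin siRNA than with scrambled siRNA on day five. That difference reflects both death and slowed proliferation, and we can't predict its size from these details.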